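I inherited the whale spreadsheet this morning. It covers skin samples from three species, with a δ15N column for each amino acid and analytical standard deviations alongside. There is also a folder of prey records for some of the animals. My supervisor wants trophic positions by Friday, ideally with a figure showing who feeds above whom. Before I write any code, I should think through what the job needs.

In whale skin, the gap between glutamic acid and phenylalanine tends to grow by less than the textbook 7.6‰ per level. Dividing by that number could cost a top predator two whole levels. Proline may hold up better, perhaps because it responds less to diet quality, so I'll try TP = 1 + (Pro − Phe − 3.1)/4.5.

Can I trust it for all three species? It is credible for skin from Norwegian killer whales, yet other groups' data fit inconsistently, with errors in both directions. That makes the prey folder my first task. For each species, I'll weight prey TP by dietary share, add one, and see whether the formula comes close. Where it clearly fails, I won't use it.

The figure needs rethinking too, because a ranking across species could simply be wrong. I'll draw one panel per population, all skin, where much of the roughly 1.5-level uncertainty is common to every animal.

If my supervisor wants subtler contrasts, threonine is too unreliable in this tissue. I'd cluster the profiles across several amino acids and see where the known feeders fall.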